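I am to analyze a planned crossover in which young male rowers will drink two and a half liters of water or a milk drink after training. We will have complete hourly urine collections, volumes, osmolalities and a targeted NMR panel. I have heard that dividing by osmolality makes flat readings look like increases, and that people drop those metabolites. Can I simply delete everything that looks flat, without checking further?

No, I need to check. The distortion itself is certain: a steady reading divided by an osmolality that has dropped to a quarter comes out four times higher. It also biases the drink comparison at any hour when their osmolalities differ. But a metabolite whose output really increases as the urine thins can look just as flat, and I would be deleting a finding.

I will dilute a urine pool over the full osmolality range, with water blanks, and see whose normalized values remain level. I will also look over the faintest peaks and plot raw concentration against osmolality on log axes, together and by hour and drink. This much water can make roughly a third of a panel unreliable, most likely by bringing signals close to background.

Exclusion is still my first thing to try, for analytes that are broadly unquantifiable or both narrow in range and indifferent to osmolality. For flat ones that dilute correctly, I will examine raw values and hourly excretion, concentration times volume, before deciding. I will divide those that pass and compare their excretion between drinks at matching hours too.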